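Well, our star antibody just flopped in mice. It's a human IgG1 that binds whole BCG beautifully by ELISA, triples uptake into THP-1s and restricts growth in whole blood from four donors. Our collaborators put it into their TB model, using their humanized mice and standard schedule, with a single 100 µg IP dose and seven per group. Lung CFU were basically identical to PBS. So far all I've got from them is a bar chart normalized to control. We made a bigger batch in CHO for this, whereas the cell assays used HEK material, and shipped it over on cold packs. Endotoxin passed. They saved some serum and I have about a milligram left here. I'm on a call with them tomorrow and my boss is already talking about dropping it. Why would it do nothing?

My first suspicion is that it hasn't had a fair test, although good cell activity often fails to translate in TB. I'd hold off dropping it until you've checked exposure, the model and the batch.

A single 100 µg dose is about 5 mg/kg and may not last through a study of several weeks. Ask tomorrow what "humanized" means, because engrafted NSG-type mice can clear human IgG1 quickly and have poor human myeloid function, while FcRn-only mice lack human Fcγ receptors. Get the dosing, challenge, bleed and harvest dates, raw CFU and any positive control results. Seven per group can easily miss 0.3 logs. If they harvested human FcγR mice at two weeks, check whether control counts were low, which normalizing hides. These mice can carry fewer lung bacteria than wild-type at that stage, possibly leaving less room to see protection.

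The most useful test is their serum, assayed for both your antibody's concentration and antigen binding. Little antibody in an early bleed suggests poor exposure, while antibody that no longer binds suggests damage.

Meanwhile, compare CHO and HEK lots by ELISA, size exclusion and your whole blood assay, which should take a few hundred micrograms. Glycosylation differences can change Fc function without affecting binding. Ask whether the shipment froze, and have them test binding to their challenge strain, since BCG's surface differs.

If those pass, propose a small pharmacokinetic pilot, then about 500 µg weekly from the day before infection, with ten to twelve human FcγR mice per arm and isotype and positive controls. Take lungs at about day 21, which gives burdens time to rise and should precede an anti-human IgG response. Failure with confirmed exposure and adequate control counts would justify dropping it.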